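A hasty reader takes one symmetrical size-exclusion peak to mean a pure protein. When antibody fragments are purified from bovine plasma, however, the peak can conceal bovine light chains of nearly the same size. Whenever related forms can share a position, reading that position alone exaggerates the wanted form.

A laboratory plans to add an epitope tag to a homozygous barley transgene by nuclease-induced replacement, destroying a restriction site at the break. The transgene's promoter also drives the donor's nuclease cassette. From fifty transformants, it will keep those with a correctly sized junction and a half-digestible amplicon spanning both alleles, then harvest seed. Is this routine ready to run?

The selection relies on fragment sizes in plants that may contain several related DNA arrangements, so impostors will be counted as successes. The junction band corresponds to the peak, and recombined donor, integrated elsewhere with its own copy of the promoter, is the hidden passenger. Half digestion may reflect only mutation or altered tissue that makes no seed. The laboratory could keep false heterozygotes and discard its real tagged lines.

The rule should be changed before starting. Give priority to fully resistant plants with any junction, including oversized ones, which can arise from true targeting with end joining on one side. On slender evidence, complete resistance probably marks the strong nuclease activity that gives heritable replacement. Rank half-digestible plants second. Test twelve selfed offspring apiece for a junction without the original allele, then verify both ends by blotting and long-range PCR.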